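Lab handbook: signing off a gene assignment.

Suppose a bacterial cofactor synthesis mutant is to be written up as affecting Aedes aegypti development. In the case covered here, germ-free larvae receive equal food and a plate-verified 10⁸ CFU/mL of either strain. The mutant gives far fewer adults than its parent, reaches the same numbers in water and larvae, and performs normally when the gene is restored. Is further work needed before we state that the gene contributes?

1. Check which way the result points. A heavy inoculum is a concern when a mutant appears normal. E. coli fatty acid degradation mutants, for example, match their parent at 10⁸ CFU/mL but yield fewer adults near 10³. Here the loss is already plain at 10⁸, so there is no negative finding to challenge. Large doses do not conceal every defect.
2. Confirm that doses and food were matched, because unequal inputs could produce a difference by themselves. In this case they are.
3. Review the viable counts, because a mutant that establishes poorly needs its growth or colonisation examined first. Equal numbers in water and larvae answer that concern.
4. Review the complementation, because an unintended mutation could otherwise be responsible. Rescue ties the loss to this gene.
5. Report the difference in adult yield with its confidence interval, dose and diet, so that readers know the conditions.

No lower dose is required for this claim. Sign off the conclusion that the gene contributes to the bacterium's support of development.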